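Dear colleague,

A physiologist who deletes an inhibitory receptor subunit from adult mouse hypothalamic neurons expects them to remain overactive. Over weeks, however, they can die, probably from overexcitation, and the ensuing obesity may reflect a lesion. Any sustained manipulation can end up removing the cells it was meant to adjust. Now consider your plan.

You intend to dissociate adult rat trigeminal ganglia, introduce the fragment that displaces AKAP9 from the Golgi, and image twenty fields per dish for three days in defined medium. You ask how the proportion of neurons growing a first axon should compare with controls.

Your fragment stands where the deletion stood, and an absent axon, like obesity, could come from either altered function or cell loss. I expect a lower proportion, but suspect it will overstate the need for AKAP9.

In adult rat dorsal root ganglion neurons, this fragment is useful at 24–36 hours but too harmful for extended filming. Use BFP-marked CRISPR knockout, delivered before plating, which in those cells lowers AKAP9 by 48 hours and blocks initiation through 64. Your ganglion and longer recording need their own checks. Stain for AKAP9 at 48 hours, compare survival with a non-targeting guide through day three, and score initiation among living, initially axonless neurons, reporting deaths separately.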